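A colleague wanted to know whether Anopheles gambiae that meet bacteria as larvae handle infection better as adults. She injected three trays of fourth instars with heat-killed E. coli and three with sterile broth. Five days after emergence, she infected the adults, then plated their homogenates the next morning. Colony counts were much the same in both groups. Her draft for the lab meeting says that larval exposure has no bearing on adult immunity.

That conclusion is premature. Heat-killed E. coli can leave adults unprotected, apparently because the stimulus must last through metamorphosis. She should repeat with live, tetracycline-sensitive E. coli, injecting about 34,000 colony-forming units in 69 nL, which should more than halve adult loads. Challenging with a resistant strain and plating on tetracycline will exclude leftover larval bacteria. The persistence explanation is unproven, so she should run untreated, broth, heat-killed and undegradable microsphere groups alongside. Protection from beads would suggest that a lasting stimulus suffices without infection.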